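How can a cell be present and still go missing from its count? I have been reading about blood analysers that recognise neutrophils by the enzyme myeloperoxidase. Even gentle isolation makes these cells release some, so the faint ones are logged as monocytes. A channel that reads nuclei still gets the total right.

The general point seems to be that a procedure can remove the feature by which we recognise its subjects.

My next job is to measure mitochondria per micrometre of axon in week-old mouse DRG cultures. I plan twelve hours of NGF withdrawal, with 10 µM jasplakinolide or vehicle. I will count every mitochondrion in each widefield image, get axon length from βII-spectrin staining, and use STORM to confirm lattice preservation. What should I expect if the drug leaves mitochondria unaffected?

My ruler is a stain that the treatment could alter, and anything that stops staining stops being measured. Spectrin corresponds to the enzyme, and the drug to the isolation. Unstained axon would vanish from my length total while its mitochondria stayed in the count, so I should expect a spurious rise in density.

The analogy cannot tell me which treatment does this. It happens that withdrawal disorders spectrin without changing coverage, while 10 µM jasplakinolide preserves order in most regions and depletes some stretches. Unlike the enzyme loss, this has no known mechanism.

I will take length from βIII-tubulin centerlines and report the spectrin-positive fraction separately from STORM periodicity. Drug and vehicle cultures kept in NGF will let me size the drug's own effect. I will sample from about 3 mm out to 40 µm before the tip, since healthy proximal axons seem poorly periodic, on limited evidence.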